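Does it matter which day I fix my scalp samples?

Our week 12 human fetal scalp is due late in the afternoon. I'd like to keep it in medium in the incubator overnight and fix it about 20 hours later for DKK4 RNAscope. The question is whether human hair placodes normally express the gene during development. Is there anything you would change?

Best answer: Fix a portion the afternoon it arrives. Week 12 scalp stains weakly for DKK4 after 20 hours in culture even without added WNT, probably owing to culture itself, and you could mistake that for normal expression. Uncultured human fetal skin is essentially blank. That is less firmly settled for scalp as young as yours, which makes the directly fixed piece essential.

Probe it for both DKK4 and EDAR, so that you can find placodes regardless, and compare with a negative control probe.

Use the overnight incubation to test your DKK4 probe. Lay the other pieces on filters in DMEM with 5% fetal bovine serum at 37°C. Add 250 ng/mL WNT3A and 500 ng/mL RSPO2 to one set and vehicle to another, and fix at about 20 hours. Expect much stronger staining with the ligands. RT-PCR is no shortcut, because it gives a band even from skin that won't stain.

If the treated set stains and the uncultured EDAR-positive placodes don't, accept the result and report native DKK4 as below in situ detection in week 12 scalp.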